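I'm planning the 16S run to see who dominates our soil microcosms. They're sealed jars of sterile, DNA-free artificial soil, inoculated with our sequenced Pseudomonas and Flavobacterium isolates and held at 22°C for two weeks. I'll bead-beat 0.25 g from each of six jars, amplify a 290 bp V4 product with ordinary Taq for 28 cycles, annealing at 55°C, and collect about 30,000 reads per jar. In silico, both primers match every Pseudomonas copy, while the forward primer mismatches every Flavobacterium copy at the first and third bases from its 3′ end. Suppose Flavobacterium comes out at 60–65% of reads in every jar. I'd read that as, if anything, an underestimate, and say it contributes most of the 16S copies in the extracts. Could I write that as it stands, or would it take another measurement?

The expectation that a primer mismatch lowers a taxon's share depends on the polymerase being unable to repair it. A proofreading enzyme can trim mismatched 3′ bases and erase much of the penalty, but ordinary Taq cannot. Mismatches at the terminal and third bases should therefore hinder Flavobacterium substantially, even with annealing at 55°C. Once a primer is extended, descendants of that product carry a matching site, so later cycles stop adding to their handicap without repaying the initial loss. Abundant Flavobacterium reads are thus compatible with poor priming if its templates greatly outnumber those of Pseudomonas.

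Overturning the claim would require a stronger bias in the opposite direction. Every Pseudomonas copy matches both primers, and the products are short and essentially equal in length. Pseudomonas has the more GC-rich genome, but the difference within V4 is modest and unlikely to outweigh two mismatches at the 3′ end. A plateau by 28 cycles could pull product shares toward equality, but should not turn a minority into a majority. Sampling error at 30,000 reads is far smaller than the margin above half, and all six jars agree.

In natural soil, unknown relatives with different primer sites and taxa missed altogether would weaken the argument. These sealed jars began sterile and DNA-free and received sequenced isolates, so the relevant templates are known. Differences in lysis, operon number and DNA persisting from dead cells could separate read share from the share of living cells. They do not affect a claim about 16S copies already in the extracts.

The statement can be written as it stands, with high confidence and no further measurement. Flavobacterium contributes most of the 16S copies in the extracts, and its 60 to 65% read share is, if anything, an underestimate of that contribution.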